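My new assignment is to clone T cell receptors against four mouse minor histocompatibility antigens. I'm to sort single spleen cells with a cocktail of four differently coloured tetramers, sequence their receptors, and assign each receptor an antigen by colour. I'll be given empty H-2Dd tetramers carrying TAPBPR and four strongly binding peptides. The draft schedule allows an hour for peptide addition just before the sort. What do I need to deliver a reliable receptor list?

Every assignment will rest on the tetramers, and that hour won't do. It leaves TAPBPR attached however much I wash, and I'd expect to need around 2.5 times more reagent for half-maximal staining than with overnight loading. That comes from a single peptide, so mine each need checking. I'll load overnight, wash individually, and look for loss of TAPBPR on SDS-PAGE. Then I'll give washed samples a different strong binder and make sure they don't stain its T cells. I'll book the sort once I detect neither chaperone nor exchange.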